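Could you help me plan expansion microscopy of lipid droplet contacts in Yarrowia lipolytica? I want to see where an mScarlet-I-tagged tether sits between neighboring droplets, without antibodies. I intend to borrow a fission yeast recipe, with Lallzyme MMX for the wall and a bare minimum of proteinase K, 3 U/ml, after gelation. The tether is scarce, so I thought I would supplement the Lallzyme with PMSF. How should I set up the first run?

An image of an expanded contact comes from a cell digested enough to swell evenly, yet gently enough that its tags still glow. Both enzyme steps affect that balance. In fission yeast at your proteinase K dose, PMSF in the Lallzyme leaves cells unexpanded, partly expanded or warped. Yarrowia may respond similarly, which would misrepresent the gaps between droplets. Whether PMSF blocks useful proteolysis by Lallzyme, as I suspect, or interferes with wall removal, you should start without it.

Fix one batch, skip detergent permeabilization, and find a Lallzyme concentration that removes the wall, starting with two hours at 30°C. Embed the cells and compare 3 U/ml proteinase K with higher doses, each for 30 minutes at 37°C with 0.2% Triton. Base those units on tyrosine release from casein. Score cell shape, expansion factor and tether brightness.

When the digestions are settled, include 0.05% fresh glutathione at gelation for a chance of a little extra signal. Repeat the titration whenever the wall treatment changes, and image your contacts under the brightest condition that swells evenly.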